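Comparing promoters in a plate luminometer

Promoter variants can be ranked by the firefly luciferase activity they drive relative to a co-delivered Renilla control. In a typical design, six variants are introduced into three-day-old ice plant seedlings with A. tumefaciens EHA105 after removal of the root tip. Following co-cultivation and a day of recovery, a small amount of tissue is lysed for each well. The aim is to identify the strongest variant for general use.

Prepare every lysate from pooled cotyledons. They are the main site of transient expression with this strain, whereas roots show none by GUS staining, despite the boost that root wounding gives to transformation. Tissue taken beside the wound may leave both luciferases near background, making their ratio meaningless, and entire seedlings add largely nonexpressing material. The resulting ranking applies to cotyledons. Support for this tissue preference is still slight, so confirm it by staining intact, undissected seedlings that received intron-containing GUS under the same wounding and infection conditions.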